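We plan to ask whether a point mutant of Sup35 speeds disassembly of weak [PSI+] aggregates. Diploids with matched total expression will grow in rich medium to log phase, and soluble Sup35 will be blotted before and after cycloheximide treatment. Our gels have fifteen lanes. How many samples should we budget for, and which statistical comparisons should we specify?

The budget depends on what "no effect" looks like in a pool with traffic both ways. Opposing flows can leave its size unchanged. Mice with sluggish macrophages, for instance, can have normal numbers in an inflamed abdomen, possibly because entry and exit both slow down.

Here, disassembly feeds the soluble pool while aggregate ends empty it. Testing the mutant's after/before ratio against 1 could therefore give a false negative, however many replicates we ran.

Weak [PSI+] continues to take up monomer under cycloheximide, so the wild-type ratio falls below 1, and an effective mutant may only hold steady. Budget at least five cultures of each strain. Sample each, split it between cycloheximide alone and cycloheximide with 3 mM guanidine hydrochloride to inhibit Hsp104, and sample both halves after about 100 minutes. That makes thirty samples, or sixty lanes for soluble and total protein. Specify two comparisons, and require both: the mutant's ratio must exceed wild type's, and guanidine must lower it, restoring the decline.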